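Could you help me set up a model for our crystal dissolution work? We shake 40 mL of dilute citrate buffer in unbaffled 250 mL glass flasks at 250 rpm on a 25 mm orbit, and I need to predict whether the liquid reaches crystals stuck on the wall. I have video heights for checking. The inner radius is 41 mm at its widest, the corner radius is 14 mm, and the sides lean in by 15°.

Make the corner flow tangentially into the cone by sweeping its arc through 105°, which is 90° plus your wall angle. Join them at height 14(1 + sin 15°) = 17.6 mm and radius 41 − 14(1 − cos 15°) = 40.5 mm. Stopping at 90° looks almost identical, but the resulting kink can understate the liquid's reach by up to around 15 mm, making rinsed crystals seem stranded. That figure is uncertain for other setups, so check the crest against your video and look for a false shoulder behind it. Keep ordinary contact-angle and surface-tension values, because modest changes barely matter.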